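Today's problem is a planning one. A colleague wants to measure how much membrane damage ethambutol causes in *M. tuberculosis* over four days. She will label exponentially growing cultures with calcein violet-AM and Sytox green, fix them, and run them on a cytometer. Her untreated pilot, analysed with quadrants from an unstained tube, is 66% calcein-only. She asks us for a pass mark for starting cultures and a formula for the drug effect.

Both answers depend on what healthy cells should read, which is about 90–95% calcein-only and 0–5% Sytox-only. You might excuse her 66% as poor dye entry or fixation damage, but calcein loads well and the staining survives formaldehyde. A pass mark of 60% would admit ageing cultures and conceal bad gates.

So we repair the pilot first. Live cells carry some Sytox background, and her quadrant probably cuts through them. Keep the unstained calcein threshold, but draw a polygon whose Sytox edge encloses the whole stained, untreated live cluster. Define the dead gate with stained, heat-killed cells. If many cells remain double-positive, check the culture's age.

Then set a provisional pass mark near 90%. That expectation rests on one laboratory's H37Rv cultures, so she should confirm it with her own.

For the drug effect, add the Sytox-only and double-positive percentages, then subtract the same sum for an untreated culture of equal age. This gives excess membrane damage in percentage points. To claim killing, she also needs colony counts.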